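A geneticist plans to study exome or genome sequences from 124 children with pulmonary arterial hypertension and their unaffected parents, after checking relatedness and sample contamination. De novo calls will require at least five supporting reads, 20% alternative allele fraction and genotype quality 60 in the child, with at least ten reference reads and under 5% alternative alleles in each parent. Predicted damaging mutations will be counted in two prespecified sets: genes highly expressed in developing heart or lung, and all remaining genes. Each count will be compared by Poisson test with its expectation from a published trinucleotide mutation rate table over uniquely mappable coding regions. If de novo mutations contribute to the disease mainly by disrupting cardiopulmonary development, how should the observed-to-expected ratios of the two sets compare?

I first wonder what preparation does to the DNA. Shearing can oxidise guanine, and amplification introduces errors, both of which could mimic new mutations. But these usually appear in few reads, so five supporting reads, 20% allele fraction and genotype quality 60 should remove nearly all of them. Survivors would have little reason to favour cardiopulmonary genes.

Capture baits and PCR also recover GC-rich exons unevenly, and the filters discard poorly covered sites that the rate table still counts. I would roughly expect losses of 5–15%, mostly shared between sets. Hiding a twofold enrichment would require losing half the mutations selectively in the developmental set, which is implausible with ordinary coverage. Synonymous counts would reveal any gross miscalibration. Gene length and sequence context are already built into the expectations.

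I therefore expect a ratio above one in the developing heart and lung set, and a ratio near one, perhaps slightly below, in the remaining genes. With roughly one coding mutation per child, there will be only a few dozen damaging ones, so a twofold or greater excess could be detectable while a subtle one might not. Comparing the two ratios directly would test whether the excess is concentrated in the developmental set.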